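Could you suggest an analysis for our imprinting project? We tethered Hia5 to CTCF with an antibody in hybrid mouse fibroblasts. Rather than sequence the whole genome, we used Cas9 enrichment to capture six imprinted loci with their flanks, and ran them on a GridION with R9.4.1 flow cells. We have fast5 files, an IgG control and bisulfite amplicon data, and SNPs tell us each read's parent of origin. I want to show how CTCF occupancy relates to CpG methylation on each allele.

The key decision is to use a hidden Markov model caller, Nanopolish or nanoHiMe, for your CpGs. Cas9 enrichment preserves native modifications, so the bound allele reaches the pore carrying added 6mA. Megalodon's all-context model looks convenient, but nearby 6mA badly degrades its CpG calls, and you would be comparing a poorly measured allele with a well measured one. Nanopolish holds up even though it ignores adenine methylation.

Begin with standard high-accuracy Guppy basecalling and minimap2 alignment. Link reads to their signal with `nanopolish index`, then run `nanopolish call-methylation`. Each CpG, or tight group of CpGs, gets a score equal to ln[P(signal | methylated) / P(signal | unmethylated)]. If M calls score at least 1.5 and U calls score at most −1.5, your methylated fraction is M / (M + U).

Measure occupancy in a second pass, using nanoHiMe to detect 6mA in windows near 50 bp. It won't identify individual adenines, and shrinking the windows to fit the CTCF motif would cost accuracy. Window averages of Megalodon's adenine probabilities are also usable. For nanoHiMe, 32 is a demanding initial log-likelihood cutoff. Move it up and down, dividing the fraction of positive windows within CTCF peaks by the same fraction for IgG, until you have good enrichment with enough sensitivity. Combine both call sets by read identifier and position, and then split them by parent.

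Before interpreting the alleles, compare your CpG fractions with the amplicons, treating labelled sites and unlabelled flanks separately. Look at mean signed differences alongside correlations, since errors could go either way.

My advice rests on limited testing by the nanoHiMe team, with only one Megalodon model. To confirm it, or to try something else, divide amplified DNA into untreated, M.SssI, Hia5 and double-treated portions, sequence them, and ask whether CpG accuracy survives the added 6mA.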